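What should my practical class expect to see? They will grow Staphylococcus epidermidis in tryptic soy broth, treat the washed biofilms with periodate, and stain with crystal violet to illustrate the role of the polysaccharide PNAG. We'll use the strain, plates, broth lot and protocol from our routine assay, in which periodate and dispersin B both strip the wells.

Your demonstration relies on chemical damage to a polymer bringing down a structure. A damaged chain can stay in one piece, however, and keep holding. That is probably why some PNAG-dependent biofilms survive periodate, which opens sugar rings without cutting the backbone. Some labs see this and others don't, so an unfamiliar strain needs checking with the PNAG-cleaving enzyme dispersin B.

To mislead your students, though, the biofilm would have to resist periodate, and you know that both reagents remove yours under these very conditions. Expect pale treated wells beside purple controls. Go ahead with your routine periodate treatment, keeping its concentration, buffer, time and temperature unchanged, with buffer alone in the control wells.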